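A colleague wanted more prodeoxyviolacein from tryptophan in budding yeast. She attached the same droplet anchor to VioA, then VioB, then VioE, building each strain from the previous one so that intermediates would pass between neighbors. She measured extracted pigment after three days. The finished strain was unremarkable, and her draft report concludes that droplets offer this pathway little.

This series cannot support that conclusion. VioE was only ever anchored on droplets already carrying two other fusions. Because surface appears to be limited, a large benefit from VioE could have been hidden. Cumulative construction also leaves crowding indistinguishable from a fusion that damages its enzyme.

She should return to the parent and anchor one enzyme per strain, starting with the one whose substrate most prefers oil. Here that is VioE. She should build it facing inward and facing the cytosol, since direction can matter substantially. Next comes VioA, facing the cytosol so that tryptophan can reach it. VioB can wait, because anchoring a middle enzyme can lower production.

Microscopy should establish location, and proteinase K protection in gentle lysates should indicate which cargo faces inward. She can then pair any helpful fusions, with the best single fusion as the standard to beat. A pair can lose over half that yield. However, the evidence is thin and some labs see no penalty, so she needs to grow the pair and the single fusion side by side.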